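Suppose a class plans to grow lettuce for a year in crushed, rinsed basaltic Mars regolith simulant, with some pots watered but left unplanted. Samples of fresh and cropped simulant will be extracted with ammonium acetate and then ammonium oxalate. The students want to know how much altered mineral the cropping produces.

Both reagents dissolve some starting rock, and rinsed, crushed basalt can yield more before prolonged leaching than after it. If the simulant behaves likewise, subtracting its fresh yield will understate alteration and may give negative amounts. Extract triplicates with reagent blanks at the start, after a few months and at harvest. Should yields fall, first try comparing cropped pots with replicated unplanted pots watered equally for the same time, which gives only the relative effect of lettuce. Report acetate-extractable and oxalate-extractable pools, and do not label them as new mineral.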